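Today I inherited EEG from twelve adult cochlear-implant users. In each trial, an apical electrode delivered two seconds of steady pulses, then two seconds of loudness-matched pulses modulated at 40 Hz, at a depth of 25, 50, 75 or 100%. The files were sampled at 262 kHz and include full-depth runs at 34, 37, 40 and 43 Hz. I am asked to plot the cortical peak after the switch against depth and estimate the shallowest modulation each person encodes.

That peak usually vanishes below full depth even when modulation is still encoded, so a fitted curve would give me inflated or indeterminate thresholds. I'll test the 40-Hz steady-state response in each trial's modulated half instead.

Implant artifact can mimic it, so I'll first interpolate across pulses in the opposite-mastoid channel, referenced to Cz, and regress unwrapped phase lag in degrees on modulation frequency. Slope/360 should be 0.030–0.050 seconds; near zero means artifact, leaving that person unmeasurable. Then I'll apply Hotelling's T² to the 40-Hz Fourier coefficients, reporting the shallowest significant depth as an upper bound on encoding threshold.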